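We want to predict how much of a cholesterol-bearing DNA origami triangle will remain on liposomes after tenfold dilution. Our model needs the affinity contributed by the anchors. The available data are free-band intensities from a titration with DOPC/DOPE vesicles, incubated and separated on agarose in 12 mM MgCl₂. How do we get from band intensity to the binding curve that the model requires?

Free-band intensity tracks unbound origami, so intensities with and without lipid give the bound fraction, 1 − I/I₀. That includes origami held by cholesterol and origami bridged to headgroups by Mg²⁺. Isolating anchoring therefore requires eliminating bridging. Added NaCl cannot guarantee this, because it disperses in the wells as magnesium enters.

It follows that sample, vesicles, gel and running buffer must all lack magnesium. Remeasure on an ice-cooled gel, with origami and vesicles in buffered 500 mM NaCl to support folding. Findings differ across laboratories, so confirm intact triangles and unshifted anchor-free controls before fitting.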